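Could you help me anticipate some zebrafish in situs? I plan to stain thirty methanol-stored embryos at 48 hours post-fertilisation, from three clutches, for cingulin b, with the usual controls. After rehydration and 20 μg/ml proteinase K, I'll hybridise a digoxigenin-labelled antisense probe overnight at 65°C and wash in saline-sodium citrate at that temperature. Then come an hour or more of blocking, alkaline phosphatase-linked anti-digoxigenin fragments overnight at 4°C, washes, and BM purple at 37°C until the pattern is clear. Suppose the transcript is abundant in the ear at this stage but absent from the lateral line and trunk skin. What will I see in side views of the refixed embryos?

You should see strong blue-purple staining in the otic vesicle, behind the eye and beside the hindbrain, in most embryos from all three clutches. The trunk skin and lateral line will be unstained, with no row of purple dots along the flank.

Could neuromasts, being exposed at the surface, colour non-specifically? That is unlikely here. Washing at 65°C removes loosely bound probe, blocking limits antibody sticking, and the hot overnight hybridisation largely destroys endogenous alkaline phosphatase. An abundant transcript also develops well before background does, so you will stop while the trunk is still pale. Your sense control should be essentially blank, and any black spots are just melanophores.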